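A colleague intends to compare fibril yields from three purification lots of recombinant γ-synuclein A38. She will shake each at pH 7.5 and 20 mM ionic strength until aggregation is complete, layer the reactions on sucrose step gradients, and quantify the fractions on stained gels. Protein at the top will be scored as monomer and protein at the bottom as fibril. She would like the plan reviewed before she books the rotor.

Run each complete reaction beside fresh monomer and preformed fibrils, because those standards fix the zones on which all her percentages depend. With them included, the plan is sound.

Scoring the bottom layer as fibril goes wrong for the I38/E110 variant in this same buffer. About a third of that protein resists pelleting, and the oligomers in it reach the 50% sucrose layer, so those reactions must be pelleted before the supernatant goes on a gradient. Her protein is A38. Under these conditions it gives monomer and fibrils, which a gradient separates without help.

The working procedure should read as follows.

1. Keep a portion of each finished reaction as a reference for total protein. Mix before sampling so that settled fibrils are fairly represented.
2. Pour identical 10–50% (w/v) sucrose step gradients for the three lots and the two standards.
3. Apply a measured volume of each sample, and spin for 4 hours at 113,000g.
4. Collect each gradient from top to bottom in equal fractions, taking care to recover material at the base of the tube.
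5. Run all fractions on SDS-PAGE with a dilution series of the reference portion, and quantify bands that are not saturated.
6. Compare the summed protein with the amount applied. Resolve any substantial shortfall before comparing lots, since uneven losses would look like differences in yield.
7. Assign the zones from the standards, with monomer at 10% sucrose or less and fibrils at 50%. Divide the protein in each zone by the total recovered to obtain its share.

Using the same fraction boundaries and staining conditions throughout will keep the comparison fair. She has no need to add a pelleting step ahead of these gradients. She should book the rotor and report the fibril zone's share as the yield of each lot.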